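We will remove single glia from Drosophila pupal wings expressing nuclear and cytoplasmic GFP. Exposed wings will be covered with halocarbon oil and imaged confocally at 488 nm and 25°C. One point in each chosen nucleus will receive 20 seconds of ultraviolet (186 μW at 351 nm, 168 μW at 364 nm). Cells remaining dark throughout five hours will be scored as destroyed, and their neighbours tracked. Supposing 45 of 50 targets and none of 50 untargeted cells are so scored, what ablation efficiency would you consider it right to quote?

If I picture myself as the targeted glial cell, I receive about 7 mJ of ultraviolet at one point in my nucleus over 20 seconds. That is an enormous local dose, quite capable of killing me. It also bleaches my GFP, including molecules diffusing through the spot, so in the first few minutes I could be dark whether I am dying or not.

Could I then stay alive and dark for five hours? I am still in a living pupa at 25°C, under oil that limits drying and passes oxygen. If I survive, my cytoplasmic GFP messages keep being translated, and protein already made continues to mature. I would expect to become visible again in roughly an hour or two, and I need only partial recovery to escape being scored as destroyed. To fool the score, I would have to survive with GFP production almost completely stopped for the whole period. That could happen occasionally, but a cell so injured is probably dying, so I doubt it accounts for many of the 45.

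Might I instead vanish because the 488 nm imaging bleaches me, or because I drift out of view? My untargeted counterparts face the same hazards, and none of 50 was lost, so that contribution must be small.

I would quote 90% ablation efficiency (45 of 50, with a 95% confidence interval of roughly 79 to 96%), stating that destruction was defined as loss of GFP without recovery over five hours and that none of 50 untargeted cells met that criterion.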